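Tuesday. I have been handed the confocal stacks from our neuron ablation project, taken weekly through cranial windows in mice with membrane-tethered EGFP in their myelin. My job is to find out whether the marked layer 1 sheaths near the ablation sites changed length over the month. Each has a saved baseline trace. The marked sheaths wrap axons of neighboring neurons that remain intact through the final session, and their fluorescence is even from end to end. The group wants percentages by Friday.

Do I need different images? I would if these sheaths had lost their axons, since they could then thin into faint bridges between bright pieces. Confocal can miss such bridges and probably exaggerates loss, so I would want two-photon stacks. But my sheaths sit on surviving axons, near the surface, and are uniformly bright. Confocal measures that kind of sheath well. I will use the existing stacks, align each to its baseline, trace from tip to tip, and report 100 × current length / baseline length.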